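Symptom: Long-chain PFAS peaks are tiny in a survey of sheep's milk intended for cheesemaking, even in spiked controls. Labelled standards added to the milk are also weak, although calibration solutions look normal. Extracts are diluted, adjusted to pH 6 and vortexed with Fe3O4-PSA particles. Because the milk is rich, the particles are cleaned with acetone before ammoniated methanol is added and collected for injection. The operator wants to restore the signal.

Likely cause: The cleaning step is eluting the analytes. Unlike a weak anion-exchange cartridge, Fe3O4-PSA releases long-chain PFAS into acetone without any base. Stronger ammonia cannot recover what has already been poured away.

Remedy: Analyse any acetone you saved. Otherwise, extract fresh milk and proceed as follows.

1. Remove fat before loading by holding the extract at −20 °C for an hour and filtering.
2. Dilute 1 mL twentyfold with water, adjust to pH 6 and vortex with 20 mg of particles for ten minutes.
3. Separate magnetically, sonicate the particles in 2 mL of acetone for 30 seconds, and keep that liquid.
4. Evaporate it nearly to dryness under nitrogen and redissolve in 200 µL of methanol, using fluoropolymer-free vials.

Confirmation: Support for this behaviour is narrow, so check your own particles and milk. Run a blank and a spiked control through the old sequence and measure every fraction. Add the labelled standards after elution, since earlier addition compensates for losses. Expect most of the recovered spike in the acetone.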